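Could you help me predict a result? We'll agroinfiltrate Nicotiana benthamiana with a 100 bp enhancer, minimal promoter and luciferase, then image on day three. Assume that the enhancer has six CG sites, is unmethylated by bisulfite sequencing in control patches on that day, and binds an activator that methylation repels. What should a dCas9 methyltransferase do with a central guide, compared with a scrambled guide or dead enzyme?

You're supplying a modification that plants also make, and such experiments can come out flat when the host gets there first. Leaves probably methylate some incoming reporters, hiding a response until a demethylase removes the marks.

For that to happen, though, the control copies must be methylated when you measure them. On your assumptions they aren't, so the enzyme has the full range to work in.

Go ahead as planned. If it methylates the activator's site, the targeted patches should be dimmer than both controls, though I can't say by how much. Compare within leaves, and divide the active enzyme's targeting-to-scrambled ratio by the dead enzyme's. A value consistently below one across plants would show repression by methylation.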